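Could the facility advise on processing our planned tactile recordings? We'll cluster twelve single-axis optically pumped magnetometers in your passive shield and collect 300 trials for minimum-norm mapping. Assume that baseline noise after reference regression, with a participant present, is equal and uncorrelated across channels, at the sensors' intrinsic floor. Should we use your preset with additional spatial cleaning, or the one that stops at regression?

The extra step trades some signal for removal of a shared background, which pays when that background is large. It is homogeneous field correction, and on small arrays with strong residual interference it can improve signal-to-noise ratio despite halving amplitudes.

Under your conditions, there's no shared background left to remove, since it would correlate the channels. The projection would discard three of twelve dimensions, and the brain information within them, although they are no noisier than the rest.

Choose the preset that stops at regression. Filter, remove bad channels, regress and average as usual, then compute your maps with the unmodified lead field.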